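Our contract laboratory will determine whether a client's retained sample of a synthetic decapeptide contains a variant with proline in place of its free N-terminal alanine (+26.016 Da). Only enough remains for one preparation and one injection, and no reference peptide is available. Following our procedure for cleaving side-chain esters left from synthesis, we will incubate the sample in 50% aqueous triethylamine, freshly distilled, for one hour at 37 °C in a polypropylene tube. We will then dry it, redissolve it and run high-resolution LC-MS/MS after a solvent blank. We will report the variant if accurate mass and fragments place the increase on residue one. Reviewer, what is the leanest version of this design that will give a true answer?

Alanine to proline adds C2H2, so I need to ask what else could put exactly those atoms on residue one. High resolution will separate most near coincidences, and the solvent blank will reveal carryover. Polypropylene extractables should not yield a matching peptide fragment series. None of those worries me much.

The sample and blank have different histories, though, because only the sample contains a free amine that has sat in triethylamine and then been dried. Triethylamine can oxidise to give acetaldehyde, which condenses with a peptide's N-terminus, losing water and adding precisely C2H2. The imine can cyclise to an imidazolidinone that may survive chromatography. Fresh distillation reduces the starting contamination, but does not prevent more forming during warm incubation in air, and drying favours condensation.

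Would my evidence distinguish that product? Its precursor formula would match the variant, its b ions could carry the same shift, and its y ions would be unchanged. Even the proline immonium ion at 70.065 has an isomer from modified alanine. Retention time cannot identify it without a reference, and a reagent blank has no peptide to modify. I cannot say the adduct would form in quantity, but I could satisfy the reporting rule with an artefact and have no sample left to check.

So I ask what the incubation buys me. Residual side-chain esters have predictable masses, and fragmentation can distinguish them from a change at residue one. Leaving them may divide the signal among several forms, but I can search for those. The identification does not require their removal.

I would omit the triethylamine treatment, dissolve the sample directly in fresh LC-MS-grade water and acetonitrile with formic acid, and inject after the blank, including esterified forms in the search. I am confident this removes the main false-positive risk. I would report a localised +26.016 Da as consistent with the proline variant, since an adduct acquired before receipt cannot be wholly excluded.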